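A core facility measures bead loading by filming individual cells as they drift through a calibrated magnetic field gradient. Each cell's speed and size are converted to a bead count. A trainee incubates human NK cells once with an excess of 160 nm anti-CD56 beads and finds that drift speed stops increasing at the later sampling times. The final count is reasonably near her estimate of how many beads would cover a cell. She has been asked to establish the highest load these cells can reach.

**1. Has she established the highest load?**

She has established only an apparent plateau at one dose, and capacity could be two or three times higher. Beads may vary in the number and orientation of their antibodies, so a small, reactive fraction could be exhausted while the great majority float free. This would happen in the incubation tube, whichever instrument reads the result. Geometry cannot rescue the claim. Close packing gives 0.91 × 4R²/r² beads for cell radius R and bead radius r, but credible radii and packing fractions change the answer severalfold.

**2. What should she do to find it?**

She should renew the beads until the cells gain no more. She starts five parallel samples, each holding a million cells in 100 µL of cold PBS with BSA, and adds 70,000–200,000 beads per cell, using her product's count per microgram. A round lasts 30 minutes at 4°C, with a gentle mix every 10 minutes. To begin another, she pellets the cells at 300 × g for 10 minutes, removes the old suspension, and resuspends them with a fresh dose.

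The first sample gets one round, the second gets two, and so on. After two centrifugal washes, she films each and calculates beads per cell, checking that the fastest cells remain within the tracking range. Capacity is the level that further rounds fail to raise. Three rounds are a sensible expectation, but if renewal adds nothing, her first value was right.

**3. Which checks make the answer credible?**

Antigen-negative cells must go through every round, because nonspecific attachment also increases drift. The evidence for renewal covers few bead types and does not establish the mechanism, so she should also run a single incubation with equal total dose and duration. To probe depletion, she can offer unlabelled cells either spent suspension or unused beads at equal concentration. Weaker loading from the spent suspension would indicate that the better binders had been removed.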